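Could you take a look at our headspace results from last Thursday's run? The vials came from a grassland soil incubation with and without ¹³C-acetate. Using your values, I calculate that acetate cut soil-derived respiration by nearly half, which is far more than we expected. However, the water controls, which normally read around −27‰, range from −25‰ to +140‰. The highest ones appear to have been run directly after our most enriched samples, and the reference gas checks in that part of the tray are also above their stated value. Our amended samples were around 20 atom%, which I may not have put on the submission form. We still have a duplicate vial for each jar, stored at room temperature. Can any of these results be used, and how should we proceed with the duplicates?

I wouldn't use this run's isotope values or the halving. High controls and reference checks straight after enriched vials point to carryover, and 20 atom% is far outside a natural-abundance calibration, so the amended values are suspect too. Controls run before the first enriched vial can stand if their neighbouring checks passed, as can independently measured CO₂ concentrations.

Carryover into the controls won't itself explain the halving, since +140‰ is only about 1.26 atom%. Check that you calculated in atom% and used the acetate's enrichment averaged over both carbons. Concentrations based on mass 44 alone would also read about 20% low in your amended samples. Finally, acetate consumption raises pH and can retain CO₂ in the soil, so measure pH if any soil remains.

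Keep the duplicates at room temperature, where well-sealed vials usually last several weeks, and send us the expected enrichment and concentration of each. We should run the controls first, once the reference checks have recovered, then the amended samples in increasing enrichment, with blanks between them and enriched standards. A spare enriched vial should go through beforehand to check for detector saturation. If it is out of range, we can dilute measured aliquots with CO₂ of known composition or use a laboratory that handles tracers.

Next time, acetate at 2 to 5 atom% will be plenty.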